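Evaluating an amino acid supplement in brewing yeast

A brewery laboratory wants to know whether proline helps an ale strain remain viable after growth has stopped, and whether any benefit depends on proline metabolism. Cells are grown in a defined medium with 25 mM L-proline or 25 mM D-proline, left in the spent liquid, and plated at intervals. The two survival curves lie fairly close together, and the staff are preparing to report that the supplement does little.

Similar curves can mean that neither compound works or that both do. In laboratory yeast, D-serine can extend survival at 10–30 mM, although less than L-serine, while having no apparent effect at 5 mM. It does so without replacing the nutrient and, at 10 mM, without changing medium pH. That knowledge rests on one strain and medium, so the behaviour of proline in ale yeast must be established directly.

1. Add untreated cultures, which are the most important missing group. Alongside them, run both isomers at 5, 10, 20 and 30 mM in independent replicate flasks, widening the range if necessary.

2. Estimate mean lifespan from the area under each flask's survival curve. At every dose, calculate three differences with confidence intervals. L minus untreated measures the whole benefit, D minus untreated measures the control's own activity, and L minus D measures the advantage specific to the L-form. Treat D as inactive only where its interval excludes any effect large enough to matter.

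3. Test whether D-proline restores growth to a proline biosynthesis mutant in medium lacking proline. Failure means that it cannot substitute for the nutrient. It might still be degraded or affect survival another way.

4. Measure pH and acetic acid separately, since one can change without the other. Include an osmolarity-matched control to assess osmotic effects. Negative findings here cannot stand in for the survival comparison.

5. Test mutants in the suspected pathway first at a dose where only L works, if one exists, and then at higher doses, which can conceal a dependence. Compare each mutant with its own untreated cultures, and confirm that glucose restriction still lengthens its life.

Base the decision to supplement on L minus untreated, and state conclusions about mechanism separately for each dose. Repeat the comparison before applying it to wort, buffered medium or yeast stored in water, because even the direction of an amino acid's effect can depend on the medium.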